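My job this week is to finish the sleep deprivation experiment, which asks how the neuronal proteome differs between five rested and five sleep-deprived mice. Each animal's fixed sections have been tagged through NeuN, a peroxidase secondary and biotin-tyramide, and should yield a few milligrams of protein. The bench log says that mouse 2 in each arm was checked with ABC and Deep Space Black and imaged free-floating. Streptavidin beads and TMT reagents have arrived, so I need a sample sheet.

The usual first move would be to write "imaging only" beside both stained mice, since ABC puts avidin on the very tag I need. Yet that presumed blockage is a poor reason to accept standard errors about 12% larger, from √(5/4). Such sections can still be enriched after near-boiling SDS, presumably because avidin loses its grip.

My sheet therefore lists ten mice in ten shuffled channels, with a column for staining. All get identical treatment, starting with sonication in 4% SDS, 1% deoxycholate and 50 mM TEAB, followed by 99 °C for an hour. Equal amounts of cleared protein are reduced, alkylated and captured at 2% SDS, and the washed beads go into digestion.

How will I know that keeping them was right? The evidence for this is modest, so I will look at unnormalized channel totals and whether each stained mouse clusters with its arm. Within arms, I will also calculate log2(stained/unstained) for each protein and compare that with ratios between unstained mice. Only a repeated shift outside that spread calls for modeling the stain or removing those animals.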